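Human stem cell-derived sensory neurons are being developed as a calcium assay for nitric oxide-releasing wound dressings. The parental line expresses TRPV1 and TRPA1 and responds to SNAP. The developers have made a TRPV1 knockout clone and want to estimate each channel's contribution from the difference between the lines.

The clone lacks TRPV1 permanently, which may weaken TRPA1. Above background, parental responses equal V + A, the TRPV1 and TRPA1 shares. Knockout responses equal sA, where s is the fraction retained. Subtraction therefore gives V + (1 − s)A, overstating TRPV1.

In mouse neurons, s can approach zero for SNAP despite surviving mustard oil, lidocaine and hemin responses. Evidence is sparse and labs differ, so pilot counts and amplitudes yourself. Estimate A in parental cells given 1 µM BCTC three minutes beforehand. If knockouts fall well below that, attempt rescue with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS.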